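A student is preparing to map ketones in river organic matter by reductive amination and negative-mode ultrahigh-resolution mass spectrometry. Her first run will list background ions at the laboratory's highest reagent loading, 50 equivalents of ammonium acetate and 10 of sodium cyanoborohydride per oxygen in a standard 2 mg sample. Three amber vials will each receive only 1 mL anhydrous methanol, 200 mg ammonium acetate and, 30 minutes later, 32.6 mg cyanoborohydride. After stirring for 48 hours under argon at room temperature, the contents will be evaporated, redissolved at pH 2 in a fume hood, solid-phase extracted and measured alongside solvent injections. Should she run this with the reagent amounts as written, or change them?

The amounts first need to match the loading she means to represent. Her 200 mg of ammonium acetate is 2.59 mmol, and 32.6 mg of sodium cyanoborohydride is 0.519 mmol. Both correspond to about 52 µmol of oxygen, or 0.83 mg. That is roughly 42% of a 2 mg sample, which is reasonable for river organic matter.

The assumption most easily overlooked is that vials without sample produce a relevant background. With nothing to reduce, more hydride survives to the workup, where it could form boron- or cyanide-derived species absent from real reactions. But ketones account for only a fraction of the sample oxygen, so well over nine tenths of the reductant would be surplus in a real reaction too. The chemistry of the leftovers should be much the same. Background ions may look stronger without organic matter competing for charge, which is acceptable when the aim is to list them.

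The salt load is heavy for 1 mL of methanol, and some acetate may remain undissolved. The samples will face the same conditions, however, and the extraction should remove most of the sodium, ammonium, acetate and borate. Any clusters or adducts that survive are exactly what she wants to record. Lowering the amounts could hide them and leave her with a list that does not cover the highest loading. The solvent injections will distinguish instrument background from ions introduced by the procedure, and three vials will show which recur.

Acidification releases hydrogen and can liberate at most about 14 mg of hydrogen cyanide per vial, a real hazard that she has already placed in the fume hood. The acetate will consume a few millimoles of acid, but her procedure specifies the final pH, so that is accounted for.

She should run it with the amounts as written. They correctly reproduce the laboratory's highest loading, and I am confident the three vials and solvent injections suit the purpose of listing its background ions.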